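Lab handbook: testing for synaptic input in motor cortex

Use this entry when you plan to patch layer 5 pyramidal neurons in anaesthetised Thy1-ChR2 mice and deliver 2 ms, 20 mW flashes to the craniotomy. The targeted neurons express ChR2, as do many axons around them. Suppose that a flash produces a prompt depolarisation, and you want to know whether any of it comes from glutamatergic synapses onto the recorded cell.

When opsin is confined to incoming axons, an EPSP in mouse motor cortex that survives topical tetrodotoxin (TTX) counts as direct, and a latency cutoff calibrated on survival can replace drugs. Here the patched neuron carries ChR2 itself. Its photocurrent starts almost immediately and persists in TTX, with or without 4-aminopyridine, so the usual antagonist test is the right one.

1. Average the baseline response at a fixed light power and membrane potential, because both affect its amplitude.
2. Apply 20 mM NBQX and 30 mM AP5 over the craniotomy. These abolish glutamatergic EPSPs and leave the photocurrent.
3. Wait for spontaneous EPSPs to disappear, which shows that the drugs have reached the cell's depth.
4. Repeat the flashes and check access resistance, so that a deteriorating recording isn't mistaken for a drug effect.
5. Subtract the treated average from the baseline to estimate the synaptic contribution. This can include input from local neurons, since they also express the opsin.
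6. Report only the component removed by the antagonists as glutamatergic synaptic input, however early the original response began.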